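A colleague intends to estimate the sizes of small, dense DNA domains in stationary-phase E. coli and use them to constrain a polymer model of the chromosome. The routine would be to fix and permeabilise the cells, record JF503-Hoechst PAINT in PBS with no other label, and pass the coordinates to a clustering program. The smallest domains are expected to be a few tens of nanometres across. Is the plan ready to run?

The plan needs one change, at the acquisition stage. Localisation error inflates small domains and joins close neighbours, and the polymer model would inherit both distortions. For a roughly Gaussian domain, the observed variance along an axis is the true variance plus the squared localisation uncertainty. Subtracting that term helps with size, but cannot separate domains that have already been clustered together.

PBS makes this error larger than it needs to be. With this probe and organism, Tris containing cysteamine (MEA) yields brighter events and about a third less uncertainty, which roughly halves the added variance. Binding durations remain similar, so concern about thiol-induced blinking is no reason to refuse it.

The colleague should freshly combine 100 mM Tris, 100 mM MEA and 10 mM NaCl, and only then adjust to pH 8.0. Any improvement should be credited to the buffer as a whole. They should estimate nearest-neighbour precision first, then merge consecutive localisations so that a single binding event cannot pose as a cluster.

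No photoactivatable protein is present to rule out thiols, and no pilot is needed. The plan should proceed in Tris/MEA.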